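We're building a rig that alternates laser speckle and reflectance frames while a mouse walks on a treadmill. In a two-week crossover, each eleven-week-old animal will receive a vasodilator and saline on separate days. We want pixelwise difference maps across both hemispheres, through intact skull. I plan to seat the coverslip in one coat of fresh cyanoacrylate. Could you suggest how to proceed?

Seat it in NOA61 optical adhesive instead. A wet cyanoacrylate coat under glass leaves permanent blind patches, and subtracting sessions cannot recover those pixels in either channel. NOA61 leaves fewer and reveals more vessels. Remove every bubble under magnification, shield the eyes, then cure at 310–330 nm for two to five minutes.

It's still an open question whether controlled curing is responsible or thin glue coats would suffice. Labs report mixed outcomes, so compare both adhesives blind on a few fresh surplus cadavers. Go with NOA61 unless your glue is plainly clearer.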